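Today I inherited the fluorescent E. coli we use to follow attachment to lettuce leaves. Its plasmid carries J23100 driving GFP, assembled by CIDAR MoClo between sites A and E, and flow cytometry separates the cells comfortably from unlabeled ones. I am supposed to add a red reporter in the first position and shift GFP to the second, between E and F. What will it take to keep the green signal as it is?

RNA polymerase contacts DNA upstream of the -35 box, where a minimal promoter's four-base assembly scar sits. Moving J23100 from A to E can therefore cost roughly tenfold or more in expression. I'll keep GFP behind A and put red second, checking its brightness there. If GFP must move, a spacer designed to be neutral is unreliable. Instead, I'll insert 36 random bases between scar and promoter in the worst junction I need, screen about two 96-well plates against the original GFP level, then retest and sequence matches and verify the final plasmid.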